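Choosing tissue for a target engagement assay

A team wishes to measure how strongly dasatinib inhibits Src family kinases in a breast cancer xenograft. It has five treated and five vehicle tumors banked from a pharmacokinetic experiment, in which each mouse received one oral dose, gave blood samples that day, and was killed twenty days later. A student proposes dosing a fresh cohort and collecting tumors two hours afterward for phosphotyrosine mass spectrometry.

Late samples deserve analysis when they follow weeks of repeated dasatinib. In that setting, phosphorylation of the drug's targets can remain depressed for one to three weeks, even in growing tumors, and banked tissue should be examined before more animals are used.

These mice received one dose. There was no prolonged exposure, and single-dose kinetics are the appropriate guide. Inhibition should fade within about a day, so tissue taken on day twenty cannot be expected to report its strength. The student's proposal is correct.

The team should assign four or five animals to each arm, collect at two hours, and freeze the tumors at once to limit ischemic changes. After isobaric labeling, phosphotyrosine peptides are captured with antibodies and further purified by metal affinity. Loading is corrected from the immunoprecipitation supernatant.

Each site is then reported as log2(treated intensity / mean vehicle intensity), with Benjamini–Hochberg adjustment of the tests. A concerted fall in Src family kinases and their substrates is read in the ordinary way, as acute target engagement.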